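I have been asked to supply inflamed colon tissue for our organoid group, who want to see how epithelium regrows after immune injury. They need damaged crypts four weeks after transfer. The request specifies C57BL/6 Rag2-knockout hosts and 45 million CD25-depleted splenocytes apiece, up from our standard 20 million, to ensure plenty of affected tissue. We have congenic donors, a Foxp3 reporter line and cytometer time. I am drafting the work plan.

My main concern is that this dose could hand them healthy crypts. Scaling up preserves the ratio of effector to regulatory T cells (Tregs), but Tregs are rebuilt inside the host, partly from conventional cells. Protection can emerge when roughly 6 million conventional CD4 cells arrive with 10 million B cells and a trace of CD25−Foxp3+ cells, about 1% of the CD4 population. The request probably meets all three conditions.

1. I will measure CD4, CD25, Foxp3 and B220 after depletion, then calculate each subset as viable total × fraction. At 14% CD4+CD25− cells, the request amounts to 6.3 million.

2. I will target 3 million instead, which at that percentage means about 21 million splenocytes. This choice matters most.

3. Should more T cells be essential, I will remove B cells or purify CD4 cells, which still cause colitis at 6–10 million. Sorting away reporter-positive cells also abolishes protection, but mice could die before the harvest.

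4. Any unfamiliar dose will be piloted next to our standard one. I will book histology for about day 28, with welfare checks throughout, since protected animals may never reach an endpoint.

5. I will bleed on days 14 and 28 to measure Foxp3+ cells among CD4 cells. Groups may diverge by the first bleed. At the second, around 3–4% suggests disease and 8–9% suggests protection, though neither is a validated cutoff.

6. I will section part of every colon supplied. Weight gain and a high total Treg frequency can conceal severe colitis when converted Tregs are scarce. Congenic markers would let me follow conversion if needed.

These numbers have little replication behind them, and intermediate doses are unmapped. Our microbiota and depletion efficiency could shift the boundary, so I will rely on the pilot before promising tissue from a new dose.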